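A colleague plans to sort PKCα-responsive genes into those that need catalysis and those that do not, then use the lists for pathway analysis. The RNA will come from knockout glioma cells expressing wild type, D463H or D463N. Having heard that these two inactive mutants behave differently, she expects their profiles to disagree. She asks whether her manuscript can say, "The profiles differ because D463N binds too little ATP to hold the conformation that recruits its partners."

That is the likely explanation, but it cannot be written as fact. Purified D463N does bind ATP over a thousand times more weakly than wild type, against roughly a hundred times for D463H. The assumed step is that this gap changes conformation and partner binding in cells. The side chains could alter either directly, and a lower amount of D463N protein could also shift transcription.

The gene lists need similar care, since a gene that one mutant fails to restore may need something other than catalysis. The cellular differences are known from overexpression in U87MG, and findings vary among laboratories, so she should check them in her line as follows.

First, add an empty-vector arm and bring all three proteins to the same, near-endogenous level, confirmed by immunoblot. This is the most important change to her plan, because otherwise allele and dose are confounded.

Second, apply 500 nM PMA and examine dephosphorylation, degradation and partitioning in 1% Triton X-100 at 0, 4 and 24 hours. The mutant that follows wild type, probably D463H, should count most in sorting genes.

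Third, treat rescue by either mutant as showing that a gene can respond without catalysis in these cells. Flag responses that overshoot wild type, since a gain of function could bypass a normal requirement. D463H causes tumors in knock-in mice and is not a neutral control.

Finally, before classifying genes restored only by wild type, measure ATP binding. Microscale thermophoresis works with 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold ATP dilutions. Occupancy is about [ATP]/([ATP] + Kd), ignoring competition from ADP. Then try acute inhibition, bearing in mind that ATP-competitive compounds can change conformation too.

Should the profiles still disagree at matched levels, she should write, "The difference probably reflects weaker ATP binding by D463N, although direct effects of the substitutions remain possible."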